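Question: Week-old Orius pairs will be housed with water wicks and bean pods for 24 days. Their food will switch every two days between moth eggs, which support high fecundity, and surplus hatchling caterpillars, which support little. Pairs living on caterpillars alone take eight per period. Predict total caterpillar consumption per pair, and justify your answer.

Model answer: The reference animals and the test animals differ in what they have just eaten. States established by feeding persist into later measurements. Thus cultured visceral fat from a fasted rat can ignore a hormone to which a fed rat's fat responds.

Here the reference bugs resemble the deprived donor, while the alternating bugs are regularly replenished. Multiplying six periods by eight gives 48, which wrongly assigns them an undernourished animal's appetite.

Orius mostly passes up inferior prey during short breaks in rich food, probably subsisting on reserves, and eats about a third as much. I predict 6 × 8 × 0.3, or about fourteen caterpillars, only 15% of the 96 taken under exclusive feeding. I would verify this over several cycles, counting survivors at each change and subtracting losses in predator-free dishes.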